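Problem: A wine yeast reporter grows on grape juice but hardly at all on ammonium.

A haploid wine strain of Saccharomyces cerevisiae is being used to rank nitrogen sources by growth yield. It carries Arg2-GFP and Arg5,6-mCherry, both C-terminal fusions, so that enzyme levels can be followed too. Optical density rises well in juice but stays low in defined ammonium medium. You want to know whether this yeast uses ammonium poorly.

Check for an arginine requirement first. These enzymes can each tolerate a tag yet fail when both carry one, although Arg5,6 processing should leave Arg2's partner, the kinase, untagged. A binding map cannot guarantee a working assembly.

Spot washed, tenfold dilutions of the untagged strain, each single fusion and the reporter on ammonium medium with and without 1 mM arginine. If only the reporter needs arginine, rank nitrogen sources with the single fusions. The vulnerable pair varies with genotype, and the evidence covers one background, so test your wine strain directly.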